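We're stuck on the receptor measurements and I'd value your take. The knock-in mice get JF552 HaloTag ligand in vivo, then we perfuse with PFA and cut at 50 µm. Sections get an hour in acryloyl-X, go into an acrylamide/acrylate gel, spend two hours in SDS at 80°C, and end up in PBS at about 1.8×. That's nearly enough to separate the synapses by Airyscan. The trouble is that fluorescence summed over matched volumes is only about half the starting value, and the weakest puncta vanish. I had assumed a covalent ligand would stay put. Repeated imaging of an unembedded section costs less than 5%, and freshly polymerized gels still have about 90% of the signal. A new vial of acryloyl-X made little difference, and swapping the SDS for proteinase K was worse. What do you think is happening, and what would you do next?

My best bet is that labeled receptor leaves during denaturation, which you can probably skip at twofold. The ligand is covalently bound to HaloTag, but the protein still needs anchoring to the gel. Proteinase K being worse fits, since it frees unanchored fragments. Heat damage to the dye comes second.

1. Check that your summed volumes cover the same tissue, about 5.8 times larger after expansion, with background subtracted.
2. Anchor for an hour in 0.033 mg/mL acryloyl-X, after washing out any Tris or glycine.
3. Soak for 30 minutes on ice in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/mL bisacrylamide, 20 µg/mL 4-hydroxy-TEMPO and 2 mg/mL each of APS and TEMED. Polymerize for an hour at 37°C.
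4. Go straight into three one-hour washes in pure water, giving about 2× in this gel. Results vary between labs and recipes, so check one section for cracks, distortion and retention.

If you need softening, compare your anchoring with 0.1 mg/mL overnight at room temperature, denaturing at both 80°C and 60°C. Fluorescent protein on SDS-PAGE of the concentrated spent buffer confirms escape, and heating free dye in that buffer tests stability. If retention stays poor, try formaldehyde plus acrylamide anchoring, as in MAP.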